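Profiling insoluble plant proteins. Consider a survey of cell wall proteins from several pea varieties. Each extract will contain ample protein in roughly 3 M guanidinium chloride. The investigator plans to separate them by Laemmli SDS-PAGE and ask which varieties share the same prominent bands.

Customarily, such extracts are precipitated first because guanidinium makes dodecyl sulfate insoluble, but this may be needless work. Plentiful fly nuclear matrix extracts run acceptably without it. Equalize guanidinium at 3 M, boil with sample buffer and apply 80 V. Once a deposit forms and dye reaches the stacking gel, disconnect, rinse the wells, renew the buffer and resume.

Recovery from pea extracts needs checking. Add 3 M guanidinium to comparable guanidinium-free protein, and run it directly and after ethanol precipitation, beside full and half untreated loads. Considering only bands visibly fainter at half load, omit cleanup if the direct lane matches the full control. Otherwise, adopt the better-matching preparation.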